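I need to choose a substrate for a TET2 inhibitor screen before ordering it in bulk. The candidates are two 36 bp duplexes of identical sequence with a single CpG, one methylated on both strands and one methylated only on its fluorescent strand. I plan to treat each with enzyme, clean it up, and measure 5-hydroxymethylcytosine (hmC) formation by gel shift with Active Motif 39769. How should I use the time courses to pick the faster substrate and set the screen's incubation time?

As planned, the assay would favour the fully methylated substrate whatever TET2 prefers. That substrate yields hmC/mC and hmC/hmC, both of which this polyclonal binds on short duplexes. The hemimethylated one yields hmC/C, which it barely binds. You would mistake the antibody's preference for the enzyme's, and your untreated mC/mC control would look perfectly clean.

Let the enzyme work on duplexes, but fully denature the products before detection.

1. Order pilot amounts with a biotin on the nonfluorescent strand of each candidate. Anneal with that strand in excess, for example 2.5 µM to 1.5 µM, so that the fluorescent strand is all paired.
2. Run replicate time courses at matched DNA and enzyme concentrations. Include no-enzyme controls and several early points, since TET2 can oxidise hmC further.
3. Stop the reactions, remove protein and capture the DNA on streptavidin beads.
4. Release the fluorescent strand with 0.1 M NaOH, take it off the beads and neutralise it. This is the decisive step. Leaving the partner behind prevents reannealing during the antibody incubation, and it means that you score one equivalent site in both candidates.
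5. Prepare standards by mixing synthetic mC and hmC versions of the fluorescent strand in known proportions.
6. Incubate samples and standards with antibody overnight at 4°C. A workable setup is 750 pM probe with 3.4 µM nonspecific competitor. Use an antibody dilution that gives a graded response across the standards.
7. Run a native gel, calculate shifted/(shifted + free) for each lane, and convert it to hmC fraction from the standards.
8. Plot hmC fraction against time and fit the initial slopes.

Order the substrate with the steeper slope, or the cheaper one if they are indistinguishable. Set the screen's incubation near the end of that substrate's linear phase, and keep the strand separation in the screening protocol.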